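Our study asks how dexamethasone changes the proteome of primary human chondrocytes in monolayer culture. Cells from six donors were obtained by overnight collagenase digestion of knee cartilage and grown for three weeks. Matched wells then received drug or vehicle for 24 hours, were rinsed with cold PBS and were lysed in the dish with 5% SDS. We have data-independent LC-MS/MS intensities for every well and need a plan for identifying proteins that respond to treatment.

Protein intensities record the state of cells when their metabolism stops. If the aim is to describe cells inside a joint, digesting live cartilage distorts that record, because the cells respond before they are lysed. Such work calls for fixing tissue in 0.1% paraformaldehyde for 2 hours at 4°C before digestion.

Here the state of interest is the treated culture, and the cells were lysed directly in their dishes. Isolation ended weeks before treatment, and no digestion separates the drug response from its measurement. Fixation would add nothing, so we will use a standard paired analysis.

1. We will filter identifications at a 1% false discovery rate and remove common contaminants, including bovine serum proteins.
2. We will inspect protein counts, missing values and intensity distributions, excluding runs only for documented technical failure.
3. We will transform intensities to log2, align sample medians and average any replicate wells within each donor and condition. The donor is the unit of replication.
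4. We will test proteins measured in both conditions in at least four donors. Proteins consistently detected in only one condition will be listed separately.
5. For each protein, we will subtract vehicle from drug within each donor. The paired statistic is t = mean difference / (standard deviation of differences / √n), with n − 1 degrees of freedom for n complete pairs.
6. We will call a protein responsive if its Benjamini-Hochberg adjusted P is below 0.05 and it changes at least 1.5-fold in either direction.
7. We will plot individual donor differences and test pathway enrichment against the background of all tested proteins.

Changes in stress or inflammatory proteins such as HMOX1 and MMP3 will be read as treatment effects under the same criteria as any others. The conclusions will apply to chondrocytes in monolayer, which is the system we set out to study.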